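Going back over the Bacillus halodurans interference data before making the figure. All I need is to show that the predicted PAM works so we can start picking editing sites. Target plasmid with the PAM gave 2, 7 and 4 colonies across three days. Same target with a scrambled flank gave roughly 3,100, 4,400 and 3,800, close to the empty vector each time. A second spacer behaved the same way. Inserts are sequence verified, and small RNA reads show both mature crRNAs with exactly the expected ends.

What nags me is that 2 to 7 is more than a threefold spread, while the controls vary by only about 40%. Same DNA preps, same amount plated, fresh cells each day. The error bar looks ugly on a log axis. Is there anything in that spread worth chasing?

No, that spread is ordinary counting noise. With a mean of about four colonies, Poisson sampling gives a standard deviation of about two, so 2, 7 and 4 are just what you would expect. Small counts simply look more variable, especially on a log axis.

Your PAM works. You have a roughly 900-fold drop against the scrambled flank, that control behaves like the empty vector, and a second spacer agrees.

For the figure, plot the three days as individual points on the log axis, with a line at the geometric mean, and leave off the error bar. Show the empty vector, scrambled flank and PAM target side by side for both spacers, and give the raw counts and fold reduction in the legend.

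Go ahead and pick editing sites. Choose two or three guides per locus, since efficiency varies, and start with the exact PAM you tested.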